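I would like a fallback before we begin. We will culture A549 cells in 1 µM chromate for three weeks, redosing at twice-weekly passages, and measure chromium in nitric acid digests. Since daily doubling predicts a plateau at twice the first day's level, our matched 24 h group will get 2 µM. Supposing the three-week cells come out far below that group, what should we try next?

Your target comes from carrying an initial response forward through a long treatment. Biological effects frequently diminish along the way, even when the treatment is faithfully renewed. In virology, for instance, an inhibitor of compartment acidification can slash virus yield when newly added mid-replication, yet leave it normal when present throughout. Compensation by the cells is one possible explanation.

Your three-week cultures are the ones with the agent present throughout, and your prediction rests on cells meeting it afresh. The resemblance doesn't explain a shortfall, but it should stop you from assuming that the digestion failed and discarding good cultures.

For reasons not yet known, passaged A549 cells can plateau at about a third of their 24 h chromium. Expect something near 90 µM, while your 2 µM group could reach 500 µM. The next thing to try is a much lower acute dose.

Confirm the chronic plateau with two weekly measurements at the same density, medium volume and time after dosing. Then expose fresh cells for 24 h to 0.1, 0.2, 0.35, 0.5 and 1 µM, harvesting at that density. Subtract untreated background and interpolate. I would expect about 0.35 µM, although matching the density may move it higher.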